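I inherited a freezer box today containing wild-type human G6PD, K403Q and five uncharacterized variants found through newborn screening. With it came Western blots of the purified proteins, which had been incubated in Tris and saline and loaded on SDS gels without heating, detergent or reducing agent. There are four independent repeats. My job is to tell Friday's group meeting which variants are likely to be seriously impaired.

My instinct is to reward whichever protein keeps the most dimer, but that would probably crown K403Q, which barely works. Functional enzyme runs about seven parts monomer to three parts dimer under these conditions. Losing structural NADP+ binding yields a faulty dimer that holds together and lags in the gel.

So I need to know which dimer each lane contains. I'll measure the upper, middle and lower bands near 116 kDa individually, plus monomer. After background subtraction, each fraction is that band divided by the four-band total. I'll run one-way ANOVA on each fraction, with Dunnett's comparisons against wild type.

My suspects will be those that gain upper dimer and lose monomer. Ordering them by upper dimer is only weakly supported, so I'll label it tentative. The rest stay tied pending specific activity and melting curves.

Labs haven't all seen the same thing, so I must verify that our K403Q lags and that full denaturation erases the difference. Activity assays and size exclusion come before any firm verdict.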